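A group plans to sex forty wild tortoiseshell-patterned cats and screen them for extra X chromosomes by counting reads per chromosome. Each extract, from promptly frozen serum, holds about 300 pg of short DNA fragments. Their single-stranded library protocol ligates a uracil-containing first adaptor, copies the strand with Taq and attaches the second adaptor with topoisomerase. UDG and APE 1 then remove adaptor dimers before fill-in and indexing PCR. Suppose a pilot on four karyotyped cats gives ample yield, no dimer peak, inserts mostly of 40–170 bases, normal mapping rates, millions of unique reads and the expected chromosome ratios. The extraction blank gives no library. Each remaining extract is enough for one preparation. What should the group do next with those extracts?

With about 300 pg per extract and one attempt each, the group needs to know whether the pilot tested what could ruin the remaining samples. That mass is roughly a hundred haploid genomes, which is little for genotyping but, broken into short pieces, ample for counting chromosomes.

The chemistry deserves a look first. UDG and APE 1 cut at uracil, so one might fear that they destroy real library molecules along with dimers. One might also worry about copying a uracil-containing adaptor, or about inefficient topoisomerase joining. But Taq tolerates uracil, and serious losses at any step would have left poor yield or mostly duplicates. The pilot gave ample yield and millions of unique reads.

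A chromosome count, however, tallies whatever DNA maps there, whoever it came from. Reagent contamination is unlikely to matter, given the empty blank and normal mapping rates. Base composition bias or reads misplaced between X and Y could distort dosage, but the ratios matched four known karyotypes. DNA released by white cells during clotting is still the cat's own.

Could something in wild cats imitate an extra X? A pregnant female might carry Y fragments from male fetuses, and a tortoiseshell might be an XX/XY chimera. In both cases, though, the Y signal rises as the X signal falls. An even chimera gives about one and a half X copies and half a Y, whereas an XXY cat gives two and one. Millions of reads should separate those patterns easily, and changing the library chemistry would not help with such mixtures anyway.

The group should go ahead and prepare all the remaining extracts with the protocol unchanged, then sequence them to the pilot's depth. They should keep a blank in each batch and score X and Y separately against the autosomes, so that intermediate doses are recognised as possible mixtures. I am confident in proceeding, because the pilot tested the whole route from serum to chromosome ratio against known answers.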